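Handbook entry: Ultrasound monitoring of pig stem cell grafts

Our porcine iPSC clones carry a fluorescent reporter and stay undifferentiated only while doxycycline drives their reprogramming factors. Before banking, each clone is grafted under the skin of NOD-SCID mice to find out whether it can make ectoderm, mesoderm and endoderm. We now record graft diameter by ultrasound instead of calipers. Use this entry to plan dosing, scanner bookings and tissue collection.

A graft from these clones can still depend on its transgenes after it is well established. Tissue that took nearly two months to grow may lose half its diameter, or almost 90% of its volume, in a week without doxycycline. A brief induction followed by a month of differentiation therefore risks leaving too little to score.

1. Maintain cultures in 2 µg/mL doxycycline until collection, so that they are still self-renewing when injected.
2. Inject 1.5 million cells subcutaneously into each of at least six mice per group, because perhaps only half will develop tumors. Matrix can be omitted.
3. Supply 2 mg/mL doxycycline in the drinking water immediately. Follow an undosed group for the whole experiment to see whether growth requires induction.
4. **Keep dosing until the scanned diameter nears 10 mm**, within humane limits. This step matters most because it builds a reserve of tissue. Book about seven weeks of scans, and allow two to four weeks for tumors to appear.
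5. Change each mouse to plain water when its own graft reaches size. Scan daily, since shrinkage can start within days.
6. **Collect seven days after the change**, when all three lineages can already be detectable. Collect earlier if the diameter halves or drops to 5 mm, and never wait for regrowth.
7. Examine histology and stain for βIII-tubulin, smooth muscle actin and SOX17, because morphology can miss a layer. Count only signal that overlaps the reporter, to exclude mouse tissue.

Record a pass as three-lineage differentiation after transgene-supported growth. It does not establish complete reprogramming.

These timings have a narrow basis, and some clones may form no tumor even with dosing. Whether withdrawal is needed for differentiation is unknown. If you want more mature tissue, scan extra animals through a longer withdrawal and choose the collection day from their shrinkage curves.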